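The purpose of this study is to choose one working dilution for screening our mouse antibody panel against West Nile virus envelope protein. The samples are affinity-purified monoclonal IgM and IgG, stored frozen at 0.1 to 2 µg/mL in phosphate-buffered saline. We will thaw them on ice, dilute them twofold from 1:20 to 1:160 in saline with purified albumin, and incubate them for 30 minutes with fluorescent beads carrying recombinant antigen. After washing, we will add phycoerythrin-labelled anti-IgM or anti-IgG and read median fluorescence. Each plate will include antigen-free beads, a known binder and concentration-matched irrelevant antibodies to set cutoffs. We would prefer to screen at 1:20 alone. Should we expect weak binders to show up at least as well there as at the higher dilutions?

Median fluorescence reflects how much labelled secondary antibody remains on each bead, which follows the amount of primary antibody retained after washing. The question is whether anything could make that amount fall as the sample becomes more concentrated.

At 1:20, the stocks give 5 to 100 ng/mL. That is roughly 0.03 to 0.7 nM for IgG and 0.005 to 0.1 nM for pentameric IgM. A weak binder with a dissociation constant of tens of nanomolar or more is far below saturation, so its occupancy rises about in proportion to concentration. It should give up to eight times more specific signal at 1:20 than at 1:160. Short incubation and losses during washing would reduce the signal at every dilution without reversing that order.

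A classical hook effect requires excess free antibody to soak up the detection reagent. Here unbound antibody is washed away before the secondary is added, and the concentrations are low in any case. Crowding on the bead surface is similarly implausible for antibodies occupying only a small share of the available antigen.

Concentrated serum can suppress bead signals when complement deposits on bound antibody and obstructs detection, or when IgM and IgG compete for antigen. Findings on the complement effect vary from lab to lab. These samples are individual purified monoclonals in saline with purified albumin, so there is neither a complement source nor a competing antibody population. Nonspecific binding could rise at 1:20 and lift the cutoff, particularly for IgM. At 100 ng/mL or less with albumin present, however, it should be small, and the antigen-free beads and concentration-matched irrelevant antibodies already account for it.

Yes, weak binders should very probably show up at least as well at 1:20 as at the higher dilutions, and usually better. The weakest antibodies from the most dilute stocks might still fall below the cutoff, but diluting them further would not recover them. Nothing in these samples or this washed format gives a credible reason to expect suppression at the highest concentration, so go ahead with screening at 1:20 as planned.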